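A clear halo on milk agar shows that a Pseudomonas colony secretes a protein-cutting enzyme. Living on milk protein takes a second enzyme too, so some mutants make perfect halos yet grow poorly without their neighbours.

Similarly, a preparation of a DNA-binding zinc-finger protein can have a bright fluorescent tag and the right band on a blot, yet reveal no preferred DNA sequence, for unknown reasons. Both quick checks cover only part of what success requires.

**Exercise**

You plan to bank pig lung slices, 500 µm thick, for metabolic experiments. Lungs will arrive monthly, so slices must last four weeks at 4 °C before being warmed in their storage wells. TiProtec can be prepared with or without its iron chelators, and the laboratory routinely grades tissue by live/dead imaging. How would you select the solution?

**Solution**

The routine grade tests a prerequisite of the desired outcome. Samples that fail at any later requirement still pass, inflating the apparent success. Here an intact membrane corresponds to the halo or band, and metabolism to growth or DNA binding. Imaging could fill the bank with nearly inactive tissue.

The analogy cannot identify the better solution. However, in human lung slices handled this way, chelators lower activity about fivefold by day 28 without altering the stain, despite costing nothing at day 14. They should be omitted there, and are suspect in pig tissue.

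Split punches from each animal between both versions for the full four weeks. Rewarm them in place for three hours at 37 °C, then assay triplicates with Alamar Blue for two hours. Select the version retaining more of that animal's fresh signal, after subtracting blanks.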